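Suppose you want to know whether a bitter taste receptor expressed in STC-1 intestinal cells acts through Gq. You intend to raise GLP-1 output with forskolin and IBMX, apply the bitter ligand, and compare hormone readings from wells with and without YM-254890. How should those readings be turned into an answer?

Each reading equals stimulus-only secretion multiplied by the ligand's fold effect, so a fall could come from either factor. In GLUTag cells, YM-254890 lowers the forskolin/IBMX factor itself, even at 100 nM. For STC-1 cells, check by running stimulus-only wells with and without inhibitor, then divide each ligand reading by its matching stimulus-only value.

If the background falls, try 300 nM of the phorbol ester PMA, which is spared in GLUTag cells. It can weaken receptor effects and might bypass Gq through protein kinase C. Use whichever stimulus is spared and still reveals the ligand's effect.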